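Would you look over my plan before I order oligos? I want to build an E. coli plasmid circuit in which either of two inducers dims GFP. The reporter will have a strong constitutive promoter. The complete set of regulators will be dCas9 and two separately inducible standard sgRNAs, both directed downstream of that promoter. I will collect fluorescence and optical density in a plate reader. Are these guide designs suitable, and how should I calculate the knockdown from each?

A hasty review would see two guides sharing dCas9 and tell you to add MS2 scaffolds to both. That would mean rebuilding for no benefit, and you could not assume that the new guides would repress as strongly.

That advice belongs to E. coli reporter circuits that combine activation by an MS2 scaffold RNA with repression by a plain sgRNA. In those, inducing the plain guide strongly lowers activation even without a target, and matching the scaffolds removes the interference. Results differ between labs, so builders of such circuits should check activation with the repressing guide induced and uninduced, with and without its site.

Your promoter is constitutive, and both guides are plain repressors. You have no scaffold-driven activation to lose and no mismatch to correct, whatever causes that interference. Proceed in the ordinary way.

1. Clone both guides in your standard backbone, keeping their targets downstream of the promoter.
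2. Prepare a reference strain with the same reporter and dCas9 but nontargeting guides. Include cells without GFP to measure background.
3. Grow independent cultures of each strain with no inducer, the first alone, the second alone and both together.
4. Read them at a comparable growth stage. Subtract the medium blanks, divide fluorescence by optical density, and subtract the corresponding value for cells without GFP.
5. For each condition, calculate fold repression as the corrected reference signal divided by the corrected circuit signal. Use the reference grown with the same inducers.
6. Compare the uninduced circuit with the uninduced reference to see whether there is any repression before induction.
7. Report the variation among cultures, and confirm that each inducer alone dims GFP enough for your purpose. Measure the double condition directly instead of predicting it from the singles.

Your guide designs suit this circuit, so order the two standard sgRNAs.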